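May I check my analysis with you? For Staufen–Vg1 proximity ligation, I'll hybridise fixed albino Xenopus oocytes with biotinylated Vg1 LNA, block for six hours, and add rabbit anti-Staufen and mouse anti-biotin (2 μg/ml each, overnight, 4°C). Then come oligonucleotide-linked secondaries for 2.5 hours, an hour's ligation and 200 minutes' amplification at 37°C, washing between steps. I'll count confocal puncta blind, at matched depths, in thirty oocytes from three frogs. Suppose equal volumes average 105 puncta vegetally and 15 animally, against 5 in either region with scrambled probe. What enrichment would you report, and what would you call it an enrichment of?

The raw ratio is 105 to 15, or sevenfold, but an additive background does not cancel in a ratio. Subtracting the scrambled-probe count leaves 100 puncta vegetally and 10 animally. That control also shows that probe-independent signal, including any from endogenous biotin, is small and equal in the two regions.

One thing the scrambled probe does not reproduce is a local concentration of anti-biotin on Vg1. Rabbit antibody stuck nonspecifically nearby could therefore give puncta that follow the RNA without Staufen being involved. To explain the result, however, stray antibody would have to lie within a few tens of nanometres of the probe more often than specifically bound antibody does. With a long block, modest antibody concentrations, washes and a protein already known to associate with Vg1, that is unlikely to dominate. Non-immune rabbit IgG paired with the Vg1 probe would measure the contribution directly.

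The regions also differ in yolk. Large vegetal platelets displace cytoplasm and scatter light, so equal volumes at matched depths are not perfectly equivalent, although albino oocytes remove the pigment difference. These effects would tend to lower the vegetal count, whereas creating this result would require roughly tenfold better detection there.

Finally, Vg1 mRNA is itself concentrated vegetally. The same fraction of transcripts could have Staufen nearby in both regions and still yield this entire difference. That leaves the spatial measurement intact, but determines its name.

The figure to report is (105 − 5)/(15 − 5), an approximately tenfold vegetal-over-animal enrichment of background-corrected Staufen–Vg1 proximity puncta per unit volume. It is consistent with vegetal accumulation of Staufen-containing Vg1 ribonucleoprotein complexes. It does not establish direct binding or greater Staufen occupancy per transcript, the latter requiring a separate measurement of Vg1 abundance in the same regions.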